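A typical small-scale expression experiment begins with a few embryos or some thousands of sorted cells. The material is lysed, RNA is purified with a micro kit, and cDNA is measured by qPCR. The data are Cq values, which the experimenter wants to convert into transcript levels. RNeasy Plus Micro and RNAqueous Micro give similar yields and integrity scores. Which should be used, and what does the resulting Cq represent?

Use RNeasy Plus Micro, and verify it by qPCR of a multicopy genomic repeat without reverse transcription (no-RT).

Every lysed cell releases its genome along with its RNA. If primers recognize both, the signal represents cDNA plus surviving DNA, which inflates expression estimates.

Suppose a reaction contains G genome equivalents. An ordinary gene offers about G targets, while a repeat with n copies offers nG. Since each cycle roughly doubles the product, the repeat appears about log2(n) cycles earlier. It therefore remains detectable after the gene falls silent.

The same doubling gives, within either assay, fraction remaining ≈ 2^(Cq untreated − Cq treated). Run both assays on 2 ng of RNA prepared with and without DNA removal, alongside no-template controls.

At low input, expect RNeasy's gDNA Eliminator column alone to leave only traces. RNAqueous's bundled DNase leaves more, and some can survive a second digest. This ranking has limited support, so measure it at your input.

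A weak repeat signal alone makes further digestion optional. If the gene amplifies too, add a heat-labile double-strand-specific DNase and retest.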